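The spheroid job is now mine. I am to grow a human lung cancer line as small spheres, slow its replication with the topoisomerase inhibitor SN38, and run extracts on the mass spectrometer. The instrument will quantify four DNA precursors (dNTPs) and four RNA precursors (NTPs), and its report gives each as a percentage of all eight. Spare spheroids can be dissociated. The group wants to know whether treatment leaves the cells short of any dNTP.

Most people would compare the percentages straight off the report. But NTPs dominate that total, and in some human cancer lines SN38 doubles or triples the major NTPs per cell. If our spheroids follow suit, an unchanged dNTP could appear halved. Amounts per spheroid would mislead too if cells die.

So I need a count of intact cells. I'll use the gentlest dose that slows replication, dissociate matched treated and untreated spheroids, and count cells that exclude a membrane-damage dye. I'll also stain for DNA content, because a cell cycle shift can move average pools.

My first calculation will be summed NTPs per intact cell. If treatment leaves that alone, I can compare each dNTP divided by summed NTPs. If it moves in either direction, I'll compare dNTPs per intact cell.

SN38 raises mainly dATP and dTTP in some human lines, but labs get differing results, so I'll establish our own pattern. I'll propose assaying ribonucleotide reductase, the enzyme supplying dNTPs, only if one drops markedly per intact cell.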